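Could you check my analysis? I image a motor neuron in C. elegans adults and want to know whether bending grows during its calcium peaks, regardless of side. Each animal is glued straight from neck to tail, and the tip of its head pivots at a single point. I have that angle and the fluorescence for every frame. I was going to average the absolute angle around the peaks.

These readings come from one pivot on an otherwise fixed body. In freely crawling worms, angles summed along the body combine undulation and turning, which can change oppositely and need separating. Your glued animals have no travelling body wave, and you are summing nothing across segments, so your measure suits the question.

Go ahead and align the absolute angle to calcium peaks. Compare it with the preceding baseline within each animal, then summarize across animals. Use time-shifted traces to check for chance alignment and a calcium-insensitive fluorophore to check for motion artifacts.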